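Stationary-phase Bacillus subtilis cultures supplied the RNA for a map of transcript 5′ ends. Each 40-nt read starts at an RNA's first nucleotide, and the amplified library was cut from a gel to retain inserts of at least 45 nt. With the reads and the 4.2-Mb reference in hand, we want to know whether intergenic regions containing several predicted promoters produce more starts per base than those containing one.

Each library molecule consists of an adapter, an insert and another adapter. Electrophoresis sorts these imperfectly, so even here perhaps half the reads could cross into the second adapter. Whole-read alignment would discard most of those, penalizing regions that yield short products.

Locating a start, however, requires only a genomic prefix. Therefore, measure where adapter begins, remove it, and align trimmed and untouched reads. For the remainder, try successively shorter exact prefixes, retiring each read when it matches.

Two strands offer 2G positions, each matching k bases with probability about 1/4^k. With G = 4.2 million, 14 bases give roughly 0.03 accidental hits. Start with that floor and adjust it using shuffled reads.

Errors also interrupt matches, so label an insert short only if adapter follows. Tally stranded 5′ positions, splitting ambiguous reads equally.

Because different loci can supply different lengths, compare your region sets separately at every length:

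Enrichment = (reads in regions / mapped reads of that length) / (total region length / G).

Uniform coverage gives 1. Confirm differences with unique matches and non-promoter controls.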